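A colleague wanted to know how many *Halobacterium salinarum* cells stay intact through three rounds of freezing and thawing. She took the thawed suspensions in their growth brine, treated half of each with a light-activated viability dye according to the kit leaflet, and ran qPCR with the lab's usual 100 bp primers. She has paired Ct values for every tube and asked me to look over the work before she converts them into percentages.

Dead *Halobacterium* cells in brine keep amplifying after propidium monoazide treatment, because salt weakens the dye and their S-layer seems to obstruct it. Her percentages would therefore overstate survival. She should repeat the staining in 2 M NaCl with 25 mM KCl and protective 15% sucrose, first disaggregating the S-layer with 5 mM EDTA for 10 minutes. She also needs a target near 580 bp. Expect over 10 cycles of dead-cell suppression with both changes, roughly 6 without EDTA, and 3 with her primers. An unfrozen control should keep essentially its full signal.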